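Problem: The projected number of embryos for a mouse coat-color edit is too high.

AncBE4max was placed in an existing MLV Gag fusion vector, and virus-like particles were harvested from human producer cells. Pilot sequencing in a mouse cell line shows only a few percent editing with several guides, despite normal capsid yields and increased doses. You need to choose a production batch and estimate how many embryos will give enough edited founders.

**Possible cause.** The pilot may describe poorly loaded particles, so scaling up from it could waste animals. Native Gag codons can limit synthesis of the Gag-editor protein even when the editor alone expresses well. Capsid yield hides this because the helper forms particles by itself, and adding more may only saturate uptake.

**Remedy.** Test recoded Gag before fixing the batch or the numbers.

1. Replace the fusion's Gag segment with a synonymous, human-optimized version. Match the codons to the producers, even though the target is a mouse.
2. Preserve the editor, tag, protease site, and export and localization signals. Use the same Gag-Pol helper.
3. Produce both designs together, starting each 75 cm² flask with 3,375 ng helper, 1,125 ng fusion, 4,400 ng guide and 400 ng envelope plasmid.
4. Determine editor and p30 by ELISA, and compare their ratio. Calculate particles as 0.2 × p30 molecules / 1,800, which treats a fifth of p30 as particle-bound, with 1,800 copies in each.
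5. Titrate both in the mouse line, then compare several sites pairwise at the same dose.

Choose the recoded batch if cargo and editing both improve. When cargo is unchanged, check fusion expression and adjust the fusion-to-helper ratio. When extra cargo brings no extra editing, investigate guide loading, release, uracil repair and deaminase activity.

**Setting the numbers.** Pilot the chosen formulation in embryos. Divide the founders needed by the product of the usefully edited fraction and expected survival to birth, then add a margin for uncertainty and mosaicism. Do not simply apply an assumed improvement. Cargo may about double, but editing gains vary by site and rest on limited cell-line evidence. Embryo editing may still be around one in ten or lower.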